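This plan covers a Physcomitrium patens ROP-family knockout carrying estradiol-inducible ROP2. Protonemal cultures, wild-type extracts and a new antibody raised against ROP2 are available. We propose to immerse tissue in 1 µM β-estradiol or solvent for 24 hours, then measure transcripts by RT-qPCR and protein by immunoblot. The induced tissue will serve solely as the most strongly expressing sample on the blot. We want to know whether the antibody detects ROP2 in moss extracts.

Proceed with 1 µM and the matched solvent control. Closely spaced doses below 1 nM matter when XVE/LexA rescue is used to rank developmental processes by the activity they need, because widely spaced doses can jump over the intermediate states. Here the tissue is only a strong positive sample. No threshold is being estimated, and 1 µM is a sensible choice because it also covers lines that need a high dose for maximal induction.

We will grow the tissue without inducer long enough for it to return to the null phenotype, divide it, and treat both portions for 24 hours at the same solvent concentration. RT-qPCR will confirm induction. Equal amounts of total protein from induced, solvent-treated and wild-type tissue will be run together, and transfer will be checked with a total-protein stain.

A band of the expected size that is strong after induction and weak or absent with solvent will count as evidence that the antibody detects ROP2. The wild-type lane will show whether it also gives a signal at native abundance.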